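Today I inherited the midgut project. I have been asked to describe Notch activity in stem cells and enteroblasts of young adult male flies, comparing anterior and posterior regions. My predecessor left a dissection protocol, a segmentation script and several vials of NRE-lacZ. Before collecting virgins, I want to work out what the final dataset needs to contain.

Each intensity will come from β-galactosidase that accumulates as Notch drives a reporter, plus staining background. Enteroblasts signal strongly enough to switch on NRE-lacZ. Stem cells signal weakly and do not, so those vials would leave me comparing regional noise. I need E(spl)mβ-lacZ, which picks up both.

How will I know that a faint signal reflects Notch? It must vanish after knockdown. I will use esg-Gal4, GFP and temperature-sensitive Gal80 with Notch RNAi, taking adults from 18°C to 29°C for six days. Dosage-matched reporter controls and reporter-free flies get the same shift. Knockdown removes enteroblasts too, so I must also find signal in solitary normal stem cells.

I will stain Delta, β-galactosidase and DNA, letting Delta identify the stem cells. They set my exposure, with a cross-calibrated shorter one for saturated enteroblasts. The script must erode its three-dimensional masks, subtract the reporter-free median for that region and cell type from each mean, and retain all values.

The reporter evidence is qualitative, so I will validate on pilot guts and claim no fold differences.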